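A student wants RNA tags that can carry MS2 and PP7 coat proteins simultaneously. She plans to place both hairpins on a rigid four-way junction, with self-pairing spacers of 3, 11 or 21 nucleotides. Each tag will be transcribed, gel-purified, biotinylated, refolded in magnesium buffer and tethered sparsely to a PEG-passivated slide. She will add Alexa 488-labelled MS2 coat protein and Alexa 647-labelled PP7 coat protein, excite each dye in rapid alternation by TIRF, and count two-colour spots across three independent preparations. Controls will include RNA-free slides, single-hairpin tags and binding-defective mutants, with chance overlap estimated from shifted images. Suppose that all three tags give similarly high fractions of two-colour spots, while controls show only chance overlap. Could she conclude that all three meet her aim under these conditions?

A two-colour spot tells us that both proteins occupied the same patch, roughly 250 nanometres across, during the measurement. We need to ask whether that could happen often without one tag carrying both at once.

The proteins might take turns on a tag too crowded to hold them together. With roughly nanomolar affinities and association rates of a million to ten million per molar per second, we estimate residence times of minutes. Rapid alternation takes perhaps a tenth of a second, around a thousand times less. Even if crowding shortened binding tenfold, very few tags would swap proteins between consecutive frames, so exchange cannot plausibly explain a high fraction.

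Alternatively, the proteins might sit on separate RNAs. At a rough density of one tag per ten square micrometres, only a few percent have an unresolved neighbour, and the shifted images measure that contribution. Self-pairing spacers could join two RNAs, but local hairpins close in milliseconds or less, whereas strands at micromolar concentration need around a second or longer to find partners. Refolding therefore favours monomers. We would also expect spacer-driven pairing to differ considerably between 3 and 21 nucleotides, yet all three tags behave alike. Sparse loading likewise makes shared anchors uncommon.

Could one protein bind the wrong hairpin, stick to the other protein or leak into its channel? Each would produce excess two-colour spots with single-hairpin tags, while surface or scaffold sticking would appear with RNA-free slides or mutants. None does. Bleaching and incomplete labelling would hide double occupancy rather than create it. Saturating protein could conceal affinity differences between the tags, but her aim only requires that both proteins fit together.

She can conclude that all three tags carry both proteins simultaneously under these conditions. I am quite confident that the risk of misleading overlap is small, and she should go ahead as planned.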